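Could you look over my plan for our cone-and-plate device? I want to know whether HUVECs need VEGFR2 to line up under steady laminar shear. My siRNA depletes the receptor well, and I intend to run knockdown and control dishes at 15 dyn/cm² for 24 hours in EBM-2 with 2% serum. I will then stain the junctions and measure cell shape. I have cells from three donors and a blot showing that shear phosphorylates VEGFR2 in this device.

A quick run of this plan would probably label VEGFR2 dispensable, when that answer depends on your basal medium. HUVECs depleted of VEGFR2 align and elongate about as well as controls in EBM-2 with 2% serum. In M199, both responses are impaired, with or without growth supplements. Your blot cannot settle the question, because shear phosphorylates the receptor even where alignment does not need it. I would proceed as follows.

1. Prepare control, VEGFR2 and Tie-2 knockdown cells from each donor, and confirm depletion. Tie-2 is required in both media, so it shows that your assay can detect a defect.
2. Plate 100,000 cells/cm² on fibronectin and allow 48 hours of growth in EGM-2.
3. Four hours before starting the cone, move half of each group's dishes into M199 and half into EBM-2, both with 2% serum and antibiotics. This is the essential change.
4. Apply 15 dyn/cm² for 24 hours. Check the Tie-2 dishes in M199, which may shed a few cells.
5. Stain VE-cadherin and fit ellipses to over 500 cells from at least five fields per dish. Divide the major axis by the minor axis for elongation. Measure angles against the local flow, which runs tangentially, and give parallel and perpendicular fractions separately for each dish.
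6. Test the interaction between medium and knockdown, accounting for donor, and use the effect sizes to plan the full experiment.

If you later add a treatment that could change shear sensitivity, include 5 and 30 dyn/cm² too, since excessive signaling can also reduce parallel alignment.

The evidence for the medium effect is limited and its mechanism is unknown, so these paired dishes also serve as your own check. Name the medium in whatever conclusion you draw.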